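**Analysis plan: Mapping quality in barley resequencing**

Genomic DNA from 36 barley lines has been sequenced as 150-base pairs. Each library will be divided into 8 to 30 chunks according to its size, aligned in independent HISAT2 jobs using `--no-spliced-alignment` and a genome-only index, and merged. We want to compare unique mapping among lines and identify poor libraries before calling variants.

Chunk count can matter when HISAT2 aligns RNA-seq reads with default settings. Each process then learns its own splice junctions, and one that sees fewer reads appears to miss alternative placements, reporting some multimapped reads as unique. Our reads are genomic, however, and spliced alignment is switched off. No junctions are learned, so dividing the reads cannot deprive any job of them.

We will therefore choose chunk counts to suit the scheduler and carry out ordinary quality control, without an extra comparison against unsplit runs. All jobs will use the same software version, index and scoring options. After merging, we will confirm that every input pair is accounted for, then sort the alignments and mark duplicates across each whole library.

Unique mapping will be calculated as 100 × uniquely aligned pairs / input pairs, using counts summed over chunks. We will review it alongside coverage, insert size and mismatch rate. Outlying lines will be examined for poor base quality, contamination or divergence from the reference before variant calling proceeds.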